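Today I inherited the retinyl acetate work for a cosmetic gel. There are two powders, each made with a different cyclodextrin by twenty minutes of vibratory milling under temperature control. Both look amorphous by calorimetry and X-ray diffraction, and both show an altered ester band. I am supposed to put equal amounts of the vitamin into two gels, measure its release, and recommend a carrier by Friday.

My worry is that I could rank these carriers on release when they really differ in surviving vitamin. Retinyl acetate is fragile and melts easily, and a thermostat cannot remove the hot spots and shear where balls strike. Neither lost crystallinity nor an altered band proves that the molecule is intact or included. I do not know how much this compound loses, if any, so HPLC comes before making gels.

For each powder, I will run replicate extracts beside the matching unmilled blend. Milligrams of intact vitamin per milligram of powder gives my loading, which I will compare with the recipe on a dry basis. A shortfall calls for longer extraction and analysis of equipment rinses, because the vitamin might simply be unextracted or stuck to the jar.

I will divide the intended dose by each powder's own loading to get the weights. If much has disappeared, topping up would also add carrier and any degradants. In that case, Friday's recommendation will be to try spray-drying and freeze-drying and see which preserves more.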